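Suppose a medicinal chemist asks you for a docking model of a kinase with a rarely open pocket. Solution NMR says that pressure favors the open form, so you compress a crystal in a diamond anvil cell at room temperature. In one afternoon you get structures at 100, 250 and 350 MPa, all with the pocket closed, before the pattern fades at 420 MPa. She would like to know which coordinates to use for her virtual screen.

Tell her to wait, because all three would select compounds for the closed pocket. The form she needs may lie just beyond the point where your pattern faded. We think that when you push steadily through a transition, some molecules switch while their neighbors lag, and long-range order collapses.

Now, where would you give the crystal time? Most people say at the transition, or at the top. Put the long wait earlier, while the lattice is still intact. Load a new crystal, stop around 280 MPa, two-thirds of the way to failure, and confirm that volume is still dropping linearly. Choose that pressure from the crystal's behavior, because packing shifts the equilibrium you saw by NMR. Then go home for 12–16 hours.

Next day, even if the spots look weaker, read the pressure again, step up to perhaps 600 MPa, and collect once everything is stable. This has little precedent across proteins, so you may need to vary the hold. Look for a break in the volume curve, and compare the pocket with an ambient structure in identical medium. Send her coordinates only if it has really opened.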